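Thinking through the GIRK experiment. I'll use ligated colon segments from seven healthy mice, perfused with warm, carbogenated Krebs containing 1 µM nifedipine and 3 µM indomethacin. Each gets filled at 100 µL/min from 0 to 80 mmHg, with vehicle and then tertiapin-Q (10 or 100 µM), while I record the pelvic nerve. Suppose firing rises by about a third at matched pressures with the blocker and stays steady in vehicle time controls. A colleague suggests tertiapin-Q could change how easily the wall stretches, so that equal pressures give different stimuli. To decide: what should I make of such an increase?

Let's draw the chain: pressure stretches the wall, and stretch drives the endings. For our colleague's explanation to work, tertiapin-Q must alter the mechanics enough to add a third to firing. What could it act on? Nifedipine already suppresses the L-type calcium entry that supports most muscle contraction, and indomethacin reduces prostaglandin-dependent tone. The remaining stiffness is largely passive, especially at high pressure, and a channel-blocking peptide has little means of changing it. We can also check for free: at 100 µL/min in a closed segment, time gives volume, so every ramp is a pressure–volume curve.

Now we go through the rest of the setup. Ligatures can leak, repeated filling can soften tissue, warm Krebs can allow swelling, and light can degrade nifedipine. Indomethacin also lowers background sensitisation. All of these apply equally to the time controls, whose steady firing argues against them causing the rise.

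That leaves the peptide itself. At 10–100 µM, it is far above its nanomolar potency at GIRK, and it can also block Kir1.1 and BK channels. The epithelial barrier probably lowers tissue exposure considerably, so this qualifies the channel assignment without undermining the increase.

We should read the result as a real increase in afferent mechanosensitivity, consistent with GIRK channels tonically restraining firing. Altered compliance is unlikely, and overlapping pressure–volume curves from the existing recordings would settle that point. We can proceed as planned, with an unrelated blocker or genetic deletion needed only to establish the exact channel and its cellular location.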